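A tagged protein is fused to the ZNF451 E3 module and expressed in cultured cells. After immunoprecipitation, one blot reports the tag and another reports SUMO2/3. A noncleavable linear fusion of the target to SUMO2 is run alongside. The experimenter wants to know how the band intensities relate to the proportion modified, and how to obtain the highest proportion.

Keep MG132 out of the culture unless you have shown that it helps. The reason follows from what the bands count.

The tag signal is αN, where N is the amount recovered. The SUMO signal is βNpm, where p is the proportion modified, m is the mean SUMO count per modified molecule, and α and β are detection factors. Their ratio is R = (β/α)pm. The standard has p = m = 1, so R/R(standard) = pm, which approximates p when most conjugates bear one SUMO.

Now p reflects both formation and removal. Inhibiting proteasomes gains little if the fusion is seldom degraded, while it locks SUMO2/3 onto other proteins and probably slows formation. The net result can be a smaller p.

To assign modification to the module, compare it with a version mutated in both SUMO-interacting motifs. Residual activity in a single mutant would understate the difference.

The supply explanation remains tentative, and labs have seen differing outcomes, so measure R in drug-treated and vehicle-treated cells for your own target.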